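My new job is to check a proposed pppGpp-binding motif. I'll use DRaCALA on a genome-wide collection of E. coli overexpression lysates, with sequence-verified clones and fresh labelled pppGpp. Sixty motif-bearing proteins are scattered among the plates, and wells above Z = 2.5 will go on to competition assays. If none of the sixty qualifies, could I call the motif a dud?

Mixed-up clones would be most people's first thought, but these are sequenced. What bothers me is treating failure at a preliminary threshold as a final answer. Related candidates can share a modest signal, so a threshold can remove them all at once. Mass spectrometrists lose weak companion ions this way, when an intensity filter passes the main peaks and everything appears to be working.

My GTPase hits would provide the same false comfort. They and the host's GTP-binding proteins probably create the spread and background that can bury selective binders. If the motif confers selectivity, I might dismiss it without ever having retested one carrier.

So I'll make competition part of the first round. Every plate gets one pass without competitor and one with 100 µM unlabelled GTP, at 10 µL of lysate each, before any repeats. I'll score them separately and pursue wells above 2.5 in either. GTP may expose carriers that were just below the line, and I'll check their raw fractions and purify them. If none appears, I'll report no detectable binding under either condition.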